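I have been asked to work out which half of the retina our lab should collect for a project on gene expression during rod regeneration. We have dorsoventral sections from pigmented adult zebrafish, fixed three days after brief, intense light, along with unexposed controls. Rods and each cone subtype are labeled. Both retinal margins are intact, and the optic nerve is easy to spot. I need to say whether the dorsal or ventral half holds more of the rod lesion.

I could divide at the nerve, but it sits ventrally. The central damage band can lie dorsal to it yet mostly in the ventral half, so I might recommend the wrong tissue.

Instead, I will trace the retinal arc from the ventral margin to the dorsal margin and split its length, L, at L/2. With lesion borders a and b measured from the ventral margin, ventral extent is max(0, min(b, L/2) − a), and dorsal extent is max(0, b − max(a, L/2)). Each subtype needs its own borders, since cones need not follow rods.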